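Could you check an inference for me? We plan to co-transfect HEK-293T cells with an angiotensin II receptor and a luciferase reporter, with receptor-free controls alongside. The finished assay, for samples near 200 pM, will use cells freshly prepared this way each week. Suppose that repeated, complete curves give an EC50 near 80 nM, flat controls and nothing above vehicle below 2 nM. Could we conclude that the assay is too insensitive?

The flat controls would dispose of the usual worry, that the light comes from something other than your receptor.

I did pause at judging sensitivity in cells with widely varying gene doses. That variation probably distorts receptor levels and background, and a transient sensor can look over a hundredfold less sensitive than its stably integrated version. But this misleads only when the transient cells are standing in for a stable line. Yours are the finished assay, so whatever limits them in the test will also limit them every week in use.

So yes, you could. Your curves would describe the right format, with a response beginning tenfold above your samples. Report that the assay as configured cannot measure 200 pM.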